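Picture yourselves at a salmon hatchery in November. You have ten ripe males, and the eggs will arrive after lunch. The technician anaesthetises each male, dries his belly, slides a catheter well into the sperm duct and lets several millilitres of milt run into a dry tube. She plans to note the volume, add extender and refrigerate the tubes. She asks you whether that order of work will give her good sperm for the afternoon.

You can tell her to carry on. When would we worry about collecting dry? We worry in fish like Senegalese sole, where a few drops of milt emerge mixed with urine and deteriorate within minutes. There, you put extender in the syringe first and collect straight into it. But notice where her catheter sits. It takes milt from inside the sperm duct, bypassing the urine, so a short pause for measuring costs little. She should measure, dilute and chill as planned, then check motility as usual before fertilising.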